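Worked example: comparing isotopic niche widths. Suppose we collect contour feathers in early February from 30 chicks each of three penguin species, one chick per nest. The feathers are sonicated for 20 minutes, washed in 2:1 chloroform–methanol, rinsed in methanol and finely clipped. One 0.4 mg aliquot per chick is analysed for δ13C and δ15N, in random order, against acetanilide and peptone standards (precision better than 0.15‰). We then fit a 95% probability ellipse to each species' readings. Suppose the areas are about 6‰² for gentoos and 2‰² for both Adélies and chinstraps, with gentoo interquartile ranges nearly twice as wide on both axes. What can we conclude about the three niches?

It helps to turn your areas back into spreads. If the two isotopes are weakly correlated and similarly variable, a 95% ellipse of 2‰² implies a standard deviation of roughly 0.33‰ on each axis, and 6‰² implies roughly 0.56‰. That ratio of about 1.7 matches your interquartile ranges, so the gentoo ellipse reflects a broadly wider distribution and isn't being stretched by a few odd chicks.

I'd first ask whether measurement and subsampling could supply the extra spread. Analytical error contributes a variance of at most about 0.02‰², against totals near 0.11 and 0.32‰². It affects all three species and slightly reduces their ratio. A single small aliquot could also catch an unrepresentative part of a feather, but explaining the gap would take additional scatter of roughly 0.45‰ in gentoos alone. That is unlikely with identically cleaned, finely clipped material.

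I'd also consider timing. Gentoos often breed less synchronously, so their chicks may grow feathers over more varied dates, picking up seasonal changes in prey values or differences in growth. This could contribute, but contour feathers integrate weeks of provisioning at a similar developmental stage, and growth effects act mainly on nitrogen. A tripling of variance on both axes is more readily explained by parents consistently differing in their prey or feeding habitat.

You can conclude that gentoos have the widest population isotopic niche during chick feather growth, roughly three times the area of either other species. The likeliest reason is greater variation among nests in the mix of krill and fish, or of pelagic and inshore benthic prey. Adélies and chinstraps have similarly narrow niches, although whether they overlap depends on the ellipses' positions. These areas describe differences among chicks, so they don't show that each gentoo eats a more varied diet or that gentoos take three times as many prey types.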